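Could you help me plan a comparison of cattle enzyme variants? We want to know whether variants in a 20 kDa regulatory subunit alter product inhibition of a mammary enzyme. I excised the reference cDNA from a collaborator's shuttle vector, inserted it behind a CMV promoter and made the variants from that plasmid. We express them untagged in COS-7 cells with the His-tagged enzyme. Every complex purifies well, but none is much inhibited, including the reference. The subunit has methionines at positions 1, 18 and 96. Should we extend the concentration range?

Validate the reference subunit first, because every variant inherited whatever lies ahead of its start codon. A short shuttle-vector remnant could make a protein starting at methionine 18 the dominant product. That protein might bind the tagged enzyme perfectly well yet lack a segment required for inhibition, in which case more ligand would not help.

Begin by rebuilding the reference without inherited upstream bases. Use a different restriction site, or amplify with a forward primer made of a clamp, the cloning site, a Kozak element and the first coding bases, with nothing else. Leave the N-terminus untagged. Resist changing the second residue to alanine for better expression, since that alone can impair ligand response.

At the same time, make a deletion beginning at methionine 18. This shows you how the suspected product migrates and behaves. Read both plasmids from the promoter through the downstream junction.

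Purify both complexes and load them next to your current reference. The expected gap is 17 residues × 0.11 kDa, or about 1.9 kDa, so choose a system that resolves 1–2 kDa, such as a suitable Tris-tricine gel. The rebuilt subunit should give one band, running above the deletion. Two bands, or one level with the deletion, suggest truncation. Do not assume that the strongest band is full length. Mass spectrometry or N-terminal sequencing can decide unclear cases.

Then determine specific activity and a full inhibition curve for free enzyme, rebuilt complex and deletion complex. If only the rebuilt complex responds, remake your variants in that plasmid. If it behaves like both controls, examine the construct and its product further before concluding that regulation is absent.

I cannot promise that this is the cause. Evidence is sparse, a shifted start has been inferred rather than shown directly, and plenty of leaders do no harm. The side-by-side comparison will show whether your own preparation is affected.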